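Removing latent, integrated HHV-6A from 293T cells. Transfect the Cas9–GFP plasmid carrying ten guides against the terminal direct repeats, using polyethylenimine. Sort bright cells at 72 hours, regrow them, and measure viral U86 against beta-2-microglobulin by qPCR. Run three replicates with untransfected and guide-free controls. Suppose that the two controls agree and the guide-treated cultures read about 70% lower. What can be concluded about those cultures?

I start with what the assay counts. U86 lies in the unique region between the direct repeats, so cutting both repeats should release it, and the fragment should be degraded or diluted as the cells regrow. Small indels at the guide sites would not affect its amplification. A lower ratio to beta-2-microglobulin therefore means less of that viral DNA per cell, and the agreement between controls argues against transfection or sorting alone being responsible.

Could cutting or sorting reactivate the virus and add copies? The guide-free control argues against an effect of sorting, although it cannot test cutting. But 293T cells support HHV-6A replication poorly, and continued cleavage of the repeats would work against it. Any replication, like any lingering excised DNA, would also raise U86, making me underestimate removal. It could not create the drop I see.

I also wonder about the reference, since 293T cells are aneuploid. To produce a 70% fall with no viral loss, beta-2-microglobulin copies per cell would have to more than triple, specifically in the guide-treated cultures. That is implausible in replicate bulk populations.

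My remaining concern is how far a population average takes me. With one integrated copy per cell, the result would suggest that about 70% of cells lost U86. With several copies, the completely cleared fraction could be smaller. Excision can also leave repeat sequence at the telomere, which this assay cannot see.

I conclude that the guides caused substantial but incomplete removal, with about 70% of U86-containing viral genomes lost and about 30% of the signal remaining. These are most likely mixed cultures of cleared and still-positive cells. To claim a virus-free line, I would isolate clones and check several viral loci, including the direct repeats, with FISH to confirm loss from the chromosome.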